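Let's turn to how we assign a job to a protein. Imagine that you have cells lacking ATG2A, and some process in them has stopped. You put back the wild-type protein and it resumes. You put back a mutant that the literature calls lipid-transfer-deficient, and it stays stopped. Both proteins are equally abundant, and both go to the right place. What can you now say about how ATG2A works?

The usual answer is that the process needs lipid transfer, but that assumes the mutant has lost nothing else. ATG2A also tethers membranes, and you should expect these mutants to be poor tethers in vitro. That expectation comes from experience at the bench and has not been established in cells. Your blot and your images cannot help, as neither measures tethering.

So purify both proteins and mix each with donor and acceptor liposomes, at a few concentrations around 250 nM. Read absorbance at 405 nm for tethering and NBD dequenching for transfer, in the same wells. Run liposomes alone for background, and protein alone to catch aggregation.

Why both readings? Weak tethering can itself lower the transfer signal, so a flat fluorescence trace could mean either defect.

If the mutant tethers like wild type and transfers nothing, your rescue experiment supports a need for transfer. If its tethering is weak, or you never measured it, say that the result fits a transfer requirement but that a tethering defect cannot be excluded.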